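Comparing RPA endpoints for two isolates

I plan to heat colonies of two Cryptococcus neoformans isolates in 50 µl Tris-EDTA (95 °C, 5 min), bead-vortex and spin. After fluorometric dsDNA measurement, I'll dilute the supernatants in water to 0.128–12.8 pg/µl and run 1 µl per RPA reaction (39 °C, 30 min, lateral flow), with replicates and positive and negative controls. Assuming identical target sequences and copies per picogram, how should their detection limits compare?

Let's start with what a DNA dilution series normally assumes, which is clean, double-stranded template of known concentration. We have a heated lysate of a yeast with a tough wall and a polysaccharide capsule. The isolates may break open with different efficiencies, but we measure DNA after lysis and spinning, so that difference is largely removed.

Could capsule material or other debris inhibit RPA? If our supernatant contains roughly 1 ng/µl, we dilute it about 80-fold for the highest input and 8,000-fold for the lowest, then further into the reaction. Even at a tenth of that yield, little contaminant or EDTA remains near the endpoint. RPA generally tolerates much cruder samples, so one isolate would need an extraordinarily potent inhibitor to shift its limit.

Then we have the heating. The fluorometric dye relies on DNA being double-stranded, and 95 °C can denature much of it. Single strands read weakly but still serve as template, so we may add more copies than the nominal mass implies. That could flatter the absolute detection limit. For it to separate the isolates by a dilution step, however, their underestimates would have to differ severalfold. With the same species, buffer, heating and cooling, we would expect a largely shared bias.

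Now we can count copies. A genome of about 19 Mb weighs roughly 0.02 pg, so our range nominally spans about 6 to 600 genomes per reaction. For a single-copy target, the bottom is where sampling and amplification become hit or miss, and an occasional disagreement there is expected.

We should therefore find essentially the same detection limit for both isolates, within about one dilution step, with crude lysate unlikely to distort the comparison. If both remain positive at 0.128 pg, we need to dilute further to find the endpoint. We should report the limits as fluorometrically measured DNA in heated lysate.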